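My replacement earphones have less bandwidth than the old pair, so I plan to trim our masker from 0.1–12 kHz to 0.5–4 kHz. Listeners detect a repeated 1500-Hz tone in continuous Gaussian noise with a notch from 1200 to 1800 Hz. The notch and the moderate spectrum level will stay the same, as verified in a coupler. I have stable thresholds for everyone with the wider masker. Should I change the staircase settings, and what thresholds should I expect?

Keep your settings and expect essentially the same thresholds. Restricting a masker to about three octaves around a signal can cause a large rise when the masker consists of a few randomly changing tones. In that task, performance depends on telling the signal apart from other tones, and narrowing the range makes that much harder. Your masker is continuous Gaussian noise, which offers no competing tones, so the usual energy calculation applies.

Threshold follows the noise power passing through the auditory filter centered near 1500 Hz. The predicted change is 10 log10(new filtered power / old filtered power). Nearly all that power comes from just outside the notch edges, and you are preserving both the edges and the spectrum level. The noise below 500 Hz and above 4 kHz contributes negligibly at moderate levels, so the ratio is about one and the change is about 0 dB.

Make sure the software does not rescale the trimmed noise to its former overall level, complete your routine calibration, and run the staircases as before.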